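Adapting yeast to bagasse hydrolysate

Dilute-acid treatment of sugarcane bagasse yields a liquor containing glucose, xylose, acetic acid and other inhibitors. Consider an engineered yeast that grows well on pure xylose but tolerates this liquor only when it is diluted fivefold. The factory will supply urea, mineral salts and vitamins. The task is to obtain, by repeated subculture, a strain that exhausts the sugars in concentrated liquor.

Selection can improve xylose use only if cultures reach that sugar, which follows hexoses and acetate. On factory nutrients alone, they may stall sooner and gain only tolerance. Most lines should therefore receive 10 g/L yeast extract, which supports dense growth, while the remainder stay on minerals. Begin each subculture at no more than OD600 0.1, since large inocula shelter unadapted cells. Some enriched lines retain xylose consumption without extract. Find them by screening isolates in concentrated factory medium, putting residual xylose and biomass ahead of lag. This practice rests on little evidence, so follow xylose under both regimes.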